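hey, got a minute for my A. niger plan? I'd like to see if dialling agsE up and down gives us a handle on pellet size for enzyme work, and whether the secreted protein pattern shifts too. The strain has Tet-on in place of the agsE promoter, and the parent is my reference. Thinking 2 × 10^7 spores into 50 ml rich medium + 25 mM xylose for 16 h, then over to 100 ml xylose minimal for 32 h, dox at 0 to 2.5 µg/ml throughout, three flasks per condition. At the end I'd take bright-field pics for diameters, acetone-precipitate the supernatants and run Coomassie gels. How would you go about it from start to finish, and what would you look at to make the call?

AgsE makes α-1,3-glucan, which helps germlings stick together, so more dox should mean bigger pellets. Could dox itself shift size or secretion? It targets bacterial ribosomes, and 2.5 µg/ml is a low, ordinary Tet-on dose for Aspergillus, well below what troubles growth, so I wouldn't expect it to.

I'd count fresh spores and run the parent alongside, say, 0, 0.25, 1 and 2.5 µg/ml, with identical flasks and shaking. Add dox at inoculation, since aggregation starts early, and shield it from light. Wash and transfer at 16 h into fresh dox. After another 32 h, photograph roughly 50–100 pellets per flask, filter, and take dry weights. Precipitate equal supernatant volumes with four volumes of cold acetone, then load by equivalent biomass.

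Use each flask's median diameter as one replicate. You have your handle if diameter rises with dose beyond the flask-to-flask scatter, with uninduced pellets smaller than the parent's. Call a secretion pattern shift if particular bands change relative to others in all three flasks. I'd go ahead as planned.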